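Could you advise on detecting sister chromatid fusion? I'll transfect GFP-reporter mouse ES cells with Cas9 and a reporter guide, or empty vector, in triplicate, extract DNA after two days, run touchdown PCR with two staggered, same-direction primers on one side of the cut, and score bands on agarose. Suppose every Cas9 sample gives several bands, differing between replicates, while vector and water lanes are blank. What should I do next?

Same-direction primers should amplify exponentially only when a rearrangement creates a facing site, as sister fusion would. Could mispriming do this instead? The vector samples contain essentially the same genome and are all blank, so I would need an artefact that consistently favours cut samples. That seems unlikely to explain the whole pattern.

The differing bands also make numerical sense. Roughly 100 ng of DNA represents 17,000 cells, so an illustrative frequency of one amplifiable fusion per few thousand cells gives only a handful of templates per tube. Each has undergone different resection, so I would expect a few distinct bands in each replicate.

My other concern is that inverted arms snap into hairpins faster than primers anneal. That suppresses nearly symmetrical fusions and favours those with unequal deletions. It could cause substantial undercounting, but it does not undermine the products recovered.

I would treat these as probable cut-induced inverted joins and next excise, clone and Sanger sequence several bands from each replicate, using a repeat-tolerant strain at 30 °C. I would look for reporter sequence running towards the cut and then continuing into the reverse complement of the same flank, usually with unequal deletions and sometimes microhomology or a short insertion. Sequencing will also expose any misprimed or plasmid-derived product. Provided the reporter is a single copy on one homologue, that structure supports sister chromatid fusion, although band counts will not give its frequency.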